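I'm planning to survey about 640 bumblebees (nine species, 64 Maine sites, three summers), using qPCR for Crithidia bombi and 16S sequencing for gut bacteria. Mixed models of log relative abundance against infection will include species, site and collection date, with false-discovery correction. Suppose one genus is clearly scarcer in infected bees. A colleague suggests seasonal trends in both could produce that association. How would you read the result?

I would read it as a real association between Crithidia infection and lower relative abundance of that genus. Your colleague's explanation would matter if bees were pooled without regard to date, but collection date is already in your model. The infection term therefore compares bees after allowing for the seasonal trend, as well as species and site. For season still to explain a clear difference, both variables would need to share a strong pattern that the date term misses, which a plot of residuals against date would readily reveal. The survey leaves the direction open: the genus might protect against infection, or infection might reduce its share of the community.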